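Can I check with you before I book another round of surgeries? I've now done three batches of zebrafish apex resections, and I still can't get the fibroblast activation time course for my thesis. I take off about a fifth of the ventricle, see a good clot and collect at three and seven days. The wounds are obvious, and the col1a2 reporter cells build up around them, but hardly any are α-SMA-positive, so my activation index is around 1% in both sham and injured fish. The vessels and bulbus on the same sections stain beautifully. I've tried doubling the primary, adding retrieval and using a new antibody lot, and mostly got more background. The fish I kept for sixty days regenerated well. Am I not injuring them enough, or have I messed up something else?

I don't think you've messed anything up, and I wouldn't book more surgeries yet. A fifth of the ventricle is the standard resection, and the clot, reporter cell accumulation and regeneration all show that it worked. Your vessels and bulbus show that the staining works too.

The likeliest problem is defining activation by α-SMA. That convention comes from mammals, whereas in the first week after resection, zebrafish fibroblasts accumulate and switch on postnb and fn1a/b with little or no rise in α-SMA. Your 1% may well be correct, and cutting more would mainly cost you fish.

Your time course is probably in the sections you already have. Count col1a2 reporter cells per area in the wound and a fixed border, say 100 µm, against the equivalent sham apex. Include an endothelial marker, since endocardium also transcribes col1a2. Average at least three sections per heart, scored blind, and treat each fish as one replicate. Then run RNAscope or HCR for postnb, adding col12a1a or fn1a if you can, and make your index the percentage of reporter cells that are postnb-positive. Score surface and deeper cells separately, because epicardium expresses these genes too, and detect the reporter by antibody if hybridisation dims it.

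Try three sham and three seven-day hearts first. If postnb rises around the wound while α-SMA stays flat, you have your answer. If neither rises, check RNA preservation with a positive control probe, and fall back on fibronectin staining and PCNA in reporter cells. More surgeries would then only be needed to extend the series, perhaps to fourteen and thirty days, where you should check α-SMA overlap afresh. Any tissue from your sixty-day fish could supply the final point.

Go back to your original α-SMA conditions and keep those data. Fibroblast accumulation with little α-SMA induction across three batches is a result that belongs in your thesis.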